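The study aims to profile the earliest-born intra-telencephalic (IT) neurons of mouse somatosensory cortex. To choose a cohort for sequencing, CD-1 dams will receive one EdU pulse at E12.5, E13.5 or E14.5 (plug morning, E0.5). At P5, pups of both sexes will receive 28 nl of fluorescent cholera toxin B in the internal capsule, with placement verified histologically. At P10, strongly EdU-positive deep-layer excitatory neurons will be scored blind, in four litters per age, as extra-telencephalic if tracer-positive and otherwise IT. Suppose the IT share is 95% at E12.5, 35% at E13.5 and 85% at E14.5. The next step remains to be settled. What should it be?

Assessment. Taken literally, these shares would make E12.5 both the earliest and the purest IT cohort. They would also mean that cortex produces IT neurons, switches to extra-telencephalic output, and switches back within two days. The rise at E14.5 fits the usual sequence, but E12.5 should be rich in subplate and layer 6 corticothalamic neurons, so 95% needs explaining.

Birthdating error is an unlikely cause. Restricting the count to strongly labelled cells favours those that left the cycle soon after the pulse, and several hours of variation in mating time would blur neighbouring ages without creating so deep a trough. Four litters and blind scoring make chance or observer bias similarly unconvincing. Misplaced injections are covered by histology, and the 65% labelling at E13.5 shows that the tracer is transported and survives until P10.

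The remaining weakness is that IT identity is assigned by absence of label. To score positive, an extra-telencephalic neuron must pass through a very small deposit and take up enough toxin to become visible. Cholera toxin B enters intact passing fibres inefficiently, and corticothalamic and pyramidal tract axons differ in calibre and diverge along their route. A correctly placed 28 nl injection could thus label layer 5 axons well while largely missing thin layer 6 axons. Success at E13.5 would then say little about sensitivity at E12.5, where missed corticothalamic cells would all be counted as IT. This single bias would produce the whole pattern, and sequencing that cohort could profile the wrong class.

The next step is therefore to test the identity of the tracer-negative E12.5 cells before choosing a cohort. Existing sections should be stained for FOG2 and high TBR1, with CTGF for subplate and SATB2 as supporting evidence, while a small E12.5-pulsed group receives tracer in somatosensory thalamus, covering VPM and POm. Most of these cells will probably prove corticothalamic or subplate, although a real early IT minority remains possible. Sequencing should wait for that corrected count.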